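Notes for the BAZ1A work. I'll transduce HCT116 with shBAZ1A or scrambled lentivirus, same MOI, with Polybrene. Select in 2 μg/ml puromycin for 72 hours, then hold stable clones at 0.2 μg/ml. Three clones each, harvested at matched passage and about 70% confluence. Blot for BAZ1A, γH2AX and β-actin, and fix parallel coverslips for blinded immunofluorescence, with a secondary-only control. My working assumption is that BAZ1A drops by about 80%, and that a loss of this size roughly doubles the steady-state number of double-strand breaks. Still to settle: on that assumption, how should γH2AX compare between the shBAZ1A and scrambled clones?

Let's start with the link between breaks and signal. Each double-strand break prompts ATM and DNA-PK to phosphorylate surrounding H2AX. At spontaneous damage levels we are far from exhausting H2AX or merging foci, so twice the breaks should give roughly twice the break-associated signal.

Could losing a chromatin remodeller weaken that response? It might somewhat, but we would need signal per break to fall by half to erase the difference. With the kinases and H2AX still present, and some BAZ1A remaining, that is not the likeliest outcome. We should also allow for γH2AX from replicating cells and staining background, both of which can compress the ratio.

Then we have the hairpin itself, which could cause damage through off-target silencing. Scrambled controls share the transduction and selection stresses, but three clones carrying one hairpin share its off-targets. Those would need to add damage comparable to the baseline to rival our assumed effect, and nothing here suggests that. They would also push the signal in the same direction. A second hairpin or rescue would help establish causation later, but our prediction does not depend on it.

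So we expect higher γH2AX in the shBAZ1A clones, with roughly twice as many discrete foci per nucleus and a stronger band relative to β-actin. The blot may show somewhat less than twofold, with about 1.5–2-fold as a rough expectation, while BAZ1A falls to about 20% of the scrambled level.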